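Does a normal particle count guarantee a potent antiviral preparation? Particles that hinder influenza by carrying a shortened genome segment can be plentiful yet suppress it poorly, probably because many lack the segment and are counted anyway. A test overstates success whenever defective items can pass it.

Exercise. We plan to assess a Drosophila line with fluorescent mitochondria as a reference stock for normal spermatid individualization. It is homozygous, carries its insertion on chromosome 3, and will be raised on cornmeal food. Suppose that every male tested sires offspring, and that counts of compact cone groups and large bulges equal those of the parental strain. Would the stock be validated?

Solution. We must ask whether failures could enter these counts too, and they could. A cyst whose cones travel without enclosing spermatids registers just as an inactive particle does. Fertility lets failures through as well, since it needs only some good cysts. A defective stock could become our standard.

Validation remains open. These reassuring signs can accompany failure in about half of a mutant's cysts, and whether the reporter causes anything similar needs checking. Prepare electron micrographs of mature, centrally placed cysts from several males of each strain, aged two to four days. Look for 64 separately enclosed spermatids, and record retained cytoplasm independently. Adopt the stock only if both measures match the parent within limits agreed in advance.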